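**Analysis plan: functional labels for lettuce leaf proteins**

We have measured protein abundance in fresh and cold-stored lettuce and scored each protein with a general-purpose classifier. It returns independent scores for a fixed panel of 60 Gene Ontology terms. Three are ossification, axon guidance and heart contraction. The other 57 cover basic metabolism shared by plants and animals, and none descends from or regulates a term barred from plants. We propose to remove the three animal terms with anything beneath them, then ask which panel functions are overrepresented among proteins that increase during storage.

**Rationale.** Removing whole branches is harmful when they contain terms used for real plant processes. This occurs in the full ontology, where some plant developmental annotations fall under animal-centered parents. It calls for a vocabulary built upward from experimental evidence across green plants, with conflicts reviewed one at a time.

In our panel, none of the 57 metabolic labels has such a relationship. The deletion therefore reaches exactly three labels, all describing processes that lettuce lacks. Because scores are independent, removing those columns changes no other score. Our question concerns only the panel's functions, so we will use the simple filter as proposed.

**Procedure.**

1. We will archive the raw scores and record the classifier version and ontology release.
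2. We will drop the three animal columns and confirm that 57 remain.
3. We will assign labels using the classifier's recommended thresholds, fixed before we examine the storage comparison. Proteins receiving no label will remain in the dataset.
4. We will define the increased set as proteins with a positive abundance change at a false discovery rate of 0.05. The background will be all proteins quantified well enough to enter that comparison.
5. For each label, we will compare its frequency in the increased set with its frequency in the rest of the background by a one-sided Fisher's exact test.
6. We will adjust the 57 tests by the Benjamini-Hochberg procedure and report protein counts, odds ratios and adjusted P values for all of them.

**Interpretation.** Conclusions will be limited to the functions that the panel covers, and a process missing from it will be described as untested. All labels are predictions, so we will compare the proteins driving each enriched category with experimentally characterized plant homologs before selecting any for enzyme assays.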